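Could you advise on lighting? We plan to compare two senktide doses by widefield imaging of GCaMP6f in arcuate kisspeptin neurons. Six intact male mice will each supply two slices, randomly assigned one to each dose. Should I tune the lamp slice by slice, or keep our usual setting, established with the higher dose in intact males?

Sharing a setting between groups assumes that they start out similarly bright. That can fail when their physiology differs, because an indicator's resting glow depends on the state of the cell. Gonadectomy, for instance, can brighten these neurons severalfold, so that illumination suited to intact tissue clips the response.

For that to happen, though, something has to distinguish the groups before recording begins. Your two sets of slices come from the same intact mice, with the same hormonal history, and your setting was chosen for such tissue at the stronger dose.

Keep the usual setting throughout. Tuning each slice would add work for no benefit. Express the responses as ΔF/F0 and compare the doses within each mouse.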